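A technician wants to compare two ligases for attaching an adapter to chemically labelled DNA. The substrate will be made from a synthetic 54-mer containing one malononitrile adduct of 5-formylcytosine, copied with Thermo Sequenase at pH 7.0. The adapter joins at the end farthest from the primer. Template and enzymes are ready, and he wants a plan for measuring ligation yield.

Question 1. What could make both ligases look poor?

Answer. Copies may never reach the end. The polymerase adds A or G opposite the adduct, and those receiving A tend to stall.

Question 2. The adduct reads as T, so would more dATP help?

Answer. No, it promotes stalling. Shift insertion towards G with 150 µM dGTP and only 37.5 µM dATP, keeping the remaining dNTPs at 75 µM each.

Question 3. What should precede ligation?

Answer. He should confirm and purify full-length product by gel, because the recipe is lightly tested and some stalling may remain.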